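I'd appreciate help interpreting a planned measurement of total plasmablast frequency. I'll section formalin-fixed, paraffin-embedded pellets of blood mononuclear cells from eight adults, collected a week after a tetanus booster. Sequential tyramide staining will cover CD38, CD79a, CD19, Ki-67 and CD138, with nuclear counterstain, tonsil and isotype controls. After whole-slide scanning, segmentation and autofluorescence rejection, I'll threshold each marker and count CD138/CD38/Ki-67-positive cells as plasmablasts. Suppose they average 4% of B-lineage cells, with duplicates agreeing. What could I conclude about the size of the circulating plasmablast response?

Threshold-based classification counts a cell only if it passes every required marker, so the total is only as complete as the least inclusive one. Activated B cells become CD38-bright early in their differentiation into antibody-secreting cells, whereas CD138 comes up later and more variably. A week after a booster, blood contains a wave of newly formed plasmablasts, both with and without CD138.

Requiring CD138 would be harmless if the negative cells were rare, but in blood they are a substantial share, very roughly half, with wide variation between people. Tyramide amplification can help with dim expression, but it cannot reveal a protein that is absent. Your controls won't expose the loss either. Tonsil plasma cells will stain well for CD138, isotypes address nonspecific binding, and duplicates will agree because both omit the same cells.

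You could therefore conclude that proliferating CD138-positive antibody-secreting cells average 4% of B-lineage cells. That figure underestimates total plasmablast frequency. If half express CD138, the total would be about 8%, but that is only an illustration, and a fixed correction would be unreliable across donors.

Fortunately, your panel already has what you need. Identify B-lineage cells by CD79a and/or CD19, allowing for dim CD19, and count those that are CD38-bright and Ki-67-positive regardless of CD138. Set the CD38 threshold above the intermediate level of transitional and activated B cells, then report the CD138-positive and CD138-negative fractions separately. Flow cytometry for CD19-positive, CD27-high, CD38-high cells on a fresh aliquot would help validate that threshold.

To express the revised total as a response to the booster, compare it with a pre-booster sample from each donor. Until you reclassify the cells, treat 4% as a lower bound on day-seven plasmablast frequency.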